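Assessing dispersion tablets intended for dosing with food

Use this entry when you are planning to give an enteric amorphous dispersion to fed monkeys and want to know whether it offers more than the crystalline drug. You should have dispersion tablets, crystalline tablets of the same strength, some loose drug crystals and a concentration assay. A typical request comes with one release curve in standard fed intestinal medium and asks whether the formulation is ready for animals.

That curve usually comes from a paddle vessel held at pH 5.8. Enteric polymers dissolve less readily as pH falls, and a dispersion that supersaturates at 5.8 can give only about crystalline solubility at 5.0–5.5. Fed cynomolgus monkeys reportedly have an intestinal pH of 5–6, so find out where your formulation stands.

1. Make FeSSIF V2 at pH 5.0, 5.5, 5.8 and 6.0. The threshold varies with formulation and cannot be borrowed from another tablet.
2. Stir excess crystals in each medium for 48 hours at 37 °C, ultracentrifuge and assay the liquid. This gives Cs, the solubility that the dispersion must exceed.
3. Load each vessel at about twice Cs, which leaves room for supersaturation to appear.
4. Set paddles to 75 rpm at 37 °C. At 150 rpm, a slow, gelling tablet can look satisfactory.
5. Run both tablet types at pH 5.0 and 5.8, and compare the rate and plateau of S = C/Cs, where C is dissolved concentration. This is the decisive step, as the crystalline control separates a formulation effect from a change in the drug's own behavior.
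6. If only the dispersion drops, run pH 5.5 and 6.0 to locate the threshold. Examine its residue by X-ray diffraction or microscopy, since drug can crystallize inside undissolved matrix.
7. Follow such a drop promptly with fed/fasted dosing, because a vessel result alone does not establish what animals absorb. Match the dosage forms to keep the comparison fair, and include blood samples between 8 and 24 hours to catch any late peak.
8. If there is no such drop, test prolonged gastric exposure with gentle stirring. Food might hold a tablet in the stomach, giving it time to gel or crystallize.

When testing is not possible, enter fed exposure as unknown and schedule the dispersion for fasted animals.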